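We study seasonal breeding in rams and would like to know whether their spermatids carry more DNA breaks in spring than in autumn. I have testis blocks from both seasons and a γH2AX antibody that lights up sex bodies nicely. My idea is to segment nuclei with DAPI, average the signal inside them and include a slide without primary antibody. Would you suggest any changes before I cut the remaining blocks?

Averaging within DAPI outlines is the standard approach, but it credits chromatin with any signal from the acrosome pressed against it. Anti-γH2AX may stain that structure, and neither good sex bodies nor an empty no-primary slide would warn you. The evidence is slight, comes from mice and varies among labs, so let your ram tissue decide.

Label acrosomes with about 5 µg/mL peanut agglutinin, and exclude bleed-through using single stains and sequential scans. Take optical sections roughly 0.3 µm apart. In normal testis, search each stage for γH2AX shaped like the granule, cap or ridge.

If you find none, keep your outlines. At any stage with overlap, dilate the acrosome by the measured blur and cut it out of the nuclear mask. Compare seasons step for step, because elongating spermatids make authentic γH2AX while repackaging their DNA.

If you mask, also calculate each ram's value unmasked and with a larger margin, and report removed volume and unscorable cells. Back any seasonal difference with a separate γH2AX antibody and a direct break assay.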